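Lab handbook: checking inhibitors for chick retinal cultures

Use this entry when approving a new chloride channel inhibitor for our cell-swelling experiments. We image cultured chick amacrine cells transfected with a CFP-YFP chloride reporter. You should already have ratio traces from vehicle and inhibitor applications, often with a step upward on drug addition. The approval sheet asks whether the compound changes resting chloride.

These traces arise because chloride quenches YFP, as acid also does. Chloride entry depends on voltage as well as open channels, so an inhibitor that depolarizes a cell can load it through other pathways. An upward step is therefore not automatically a pH artifact.

1. Apply the inhibitor alone after a baseline in tetrodotoxin and vehicle. Wait for a plateau, so that the resting shift is measured fully.
2. Always repeat with gluconate replacing all but about 8 mM bath chloride. This removes most of the supply, so a vanishing step supports entry. A surviving step suggests pH or optical effects.
3. Always record the inhibitor's effect in current clamp, because the ratio cannot reveal depolarization.
4. Find chloride reversal with gramicidin, which preserves internal chloride. Embryonic cells may have reversal above their membrane potential, ruling out passive entry.
5. Check both baths with a pH indicator, since substitution can disturb pH.
6. Reapply under voltage clamp before entering depolarization as the cause, because that explanation has little direct evidence behind it.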